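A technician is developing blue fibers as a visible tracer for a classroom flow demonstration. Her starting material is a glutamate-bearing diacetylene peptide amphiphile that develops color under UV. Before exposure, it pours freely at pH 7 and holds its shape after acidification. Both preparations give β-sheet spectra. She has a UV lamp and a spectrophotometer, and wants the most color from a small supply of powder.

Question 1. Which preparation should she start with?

She should start with the pourable pH 7 solution and optimize on measured polymer formation. Long fibers can exist in a liquid, so gelation is unnecessary. Removing charge with acid can actually lower the polymer signal, probably because the monomers settle into a geometry less suited to reaction. A β-sheet spectrum cannot rule that out.

Question 2. How does she find the best conditions?

She prepares approximately 5 mM samples without added salt at pH 5, 7 and 9, then records spectra at intervals between 30 seconds and one hour of UV. She compares absorbance integrated across 400 to 700 nm at matching times and tests closer pH values around the highest. Dividing absorbance at 640 nm by that at 530 nm checks quality, with high values indicating ordered blue polymer.

Question 3. What can she conclude if the bluest sample remains runny?

She can use it, because successful irradiation may only thicken the solution. She cannot infer absolute conversion or a universal optimum. Support for pH 7 is limited, and another peptide, salt or lamp calls for a fresh screen.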